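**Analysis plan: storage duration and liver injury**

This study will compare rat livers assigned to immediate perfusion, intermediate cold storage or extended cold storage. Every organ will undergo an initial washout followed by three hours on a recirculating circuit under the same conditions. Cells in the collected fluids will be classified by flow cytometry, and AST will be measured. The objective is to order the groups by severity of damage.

The primary outcome will be 100 × hepatocytes / all nucleated cells in the mixed perfusate collected when recirculation ends, before any flush. Absolute counts will accompany it.

The washout will not be used for grading. Severely damaged livers release intact hepatocytes late, so that fraction can make them appear healthier than moderately damaged livers. The accumulated perfusate captures the delayed cells.

Because validation is limited, we will check that the outcome increases with storage duration and AST. Conclusions will apply to groups only.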